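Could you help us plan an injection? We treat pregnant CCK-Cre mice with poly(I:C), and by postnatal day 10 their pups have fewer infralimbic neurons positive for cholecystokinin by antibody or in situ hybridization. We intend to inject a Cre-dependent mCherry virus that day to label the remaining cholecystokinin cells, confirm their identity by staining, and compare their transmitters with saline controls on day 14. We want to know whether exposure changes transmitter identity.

Keeping only cholecystokinin-positive cells could discard the neurons that changed most. Recently silenced cells can still contain Cre, so your virus may label them too, without a reporter allele.

First, stain both groups on day 10 for Cre, paired separately with cholecystokinin protein and transcript. Calculate each pup's marker-negative fraction of Cre-positive cells. A rise after exposure, with unchanged Cre totals, indicates that affected cells are accessible. Retention time is unknown, so recheck if you change ages. Then inject promptly with a fast herpes simplex vector and score transmitters in every red cell.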